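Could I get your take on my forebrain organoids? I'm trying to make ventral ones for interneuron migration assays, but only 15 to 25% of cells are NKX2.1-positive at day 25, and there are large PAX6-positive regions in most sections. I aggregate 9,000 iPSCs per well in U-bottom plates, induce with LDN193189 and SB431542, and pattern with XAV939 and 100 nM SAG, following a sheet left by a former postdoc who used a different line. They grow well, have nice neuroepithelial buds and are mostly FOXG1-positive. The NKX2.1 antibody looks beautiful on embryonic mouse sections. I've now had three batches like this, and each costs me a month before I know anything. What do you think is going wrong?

My best bet is too little SHH signalling for this line. Good buds and FOXG1 suggest forebrain induction is fine, while 100 nM SAG may leave much of the tissue dorsal. In order, I'd check:

1. SAG dose and timing. Compare 100, 250, 500 and 1,000 nM, each starting on your current day or about four days earlier, and continue through day 25. If you already start within the first few days, vary only the dose.
2. SAG potency. Make fresh single-use aliquots, especially if you inherited the stock, and feed every two days. When introducing it by half-medium change, add it at twice the final concentration.
3. Residual WNT activity. This varies between lines and favours dorsal fate. Add an arm with 500 nM SAG and 5 µM XAV939, keeping XAV939 in throughout patterning.

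Run these together on one plate, with about 12 organoids per condition and a no-SAG control. You needn't wait a month: pool three or four per condition around day 12 to 15 for NKX2.1, PAX6, FOXG1 and GLI1 qPCR. Flat GLI1 suggests inadequate SAG activity, whereas strong GLI1 with persistent PAX6 points to timing or WNT.

Choose the lowest dose giving roughly 70% NKX2.1 at day 25 with FOXG1 retained, since hypothalamus also expresses NKX2.1. If none does, try 100 ng/mL SHH plus 1 µM purmorphamine, ideally alongside the postdoc's line.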